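Lineage recording is meant to reveal how fast a cell population grew, from heritable marks in its DNA. I've been reading about a shortcut that locks in a roughly clustered family tree and refits only its dates. Growth can come out far too fast, possibly because wrongly placed cells force divisions to crowd near the start.

What I take from this is that locking a doubtful part of a model just moves its error into the parts I let vary.

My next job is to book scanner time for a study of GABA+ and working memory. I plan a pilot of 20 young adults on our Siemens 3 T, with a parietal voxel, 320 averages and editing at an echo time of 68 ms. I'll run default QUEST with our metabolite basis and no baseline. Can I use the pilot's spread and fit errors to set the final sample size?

My basis is the locked tree, and GABA's width and area are the dates. I've left no place for macromolecules, about half the 3.0 ppm peak, or for the 3.2 ppm feature prominent in Siemens data. GABA will probably swell over both. I could mistake that extra signal for real variation, precisely measured, and book too few sessions.

I can't free the whole structure as the lineage people can, because a flexible baseline would probably eat into the peak. Nor can I choose by residual, since a cleaner fit may track people worse. Before booking, I'll add a two-proton Gaussian at 3.0 ppm, 14 Hz wide, hold the baseline stiff, and use its sum with GABA. I'll check on the mean overlay that neither component covers 3.2 ppm. Twenty people are too few for comparing correlations with grey matter fraction, so I'll save that for the full sample, using water-referenced values without tissue correction.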